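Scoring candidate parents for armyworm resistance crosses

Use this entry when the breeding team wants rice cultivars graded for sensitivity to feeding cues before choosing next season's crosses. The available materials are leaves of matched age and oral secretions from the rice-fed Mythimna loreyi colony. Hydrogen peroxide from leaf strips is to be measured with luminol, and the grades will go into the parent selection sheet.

A quick screen with crude secretions could label a responsive cultivar insensitive. They suppress luminol light even at 1:500, so an unchanged reading is no proof of an absent burst.

1. Dialyze the secretions with a 3.5 kDa cut-off and collect the retained fraction. Use one pool so that all cultivars meet the same stimulus.
2. Rest strips in sterile water and take a pretreatment reading, which gives each cultivar its own baseline.
3. Add the fraction at a final 1:100. This condition produces measurable peroxide in engineered, highly responsive rice. Ordinary rice gives less, so some cultivars may show no clear rise.
4. Run water-treated strips of every cultivar to track changes due to cutting and handling. These contain no secretions and cannot expose dimming.
5. Read at one, three and five hours to follow the response as it develops.
6. Head the score column "response to high-molecular-weight fraction", because small feeding cues may have been dialyzed away.

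Send the breeders these scores, and retest any cultivar marked insensitive on crude secretions alone.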